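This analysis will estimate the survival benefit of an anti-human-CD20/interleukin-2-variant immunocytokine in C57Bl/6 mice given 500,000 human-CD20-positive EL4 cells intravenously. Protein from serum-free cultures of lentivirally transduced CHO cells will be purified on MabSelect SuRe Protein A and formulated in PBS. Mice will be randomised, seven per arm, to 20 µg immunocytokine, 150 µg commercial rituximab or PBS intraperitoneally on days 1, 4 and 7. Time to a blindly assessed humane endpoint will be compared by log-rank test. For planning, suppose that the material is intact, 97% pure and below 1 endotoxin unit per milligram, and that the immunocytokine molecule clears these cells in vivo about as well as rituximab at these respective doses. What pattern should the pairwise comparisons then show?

The expected pattern is longer survival with both the immunocytokine and rituximab than with PBS, and no clear difference between the two treatments. Control mice should reach the endpoint within roughly three to five weeks, while treatment from day 1, when tumour burden is low, should delay or prevent disease.

This reading could fail if something else in the in-house preparation affected survival, either by stimulating antitumour immunity or by making mice ill. The amounts are too small for that to be likely. Each 20 µg dose carries less than 0.02 endotoxin units, roughly 2 pg, which is orders of magnitude below a dose that would alter tumour growth or cause sickness. Other impurities total about 0.6 µg per injection, and serum-free culture leaves no bovine IgG to co-purify on Protein A. The immunocytokine itself is given at roughly 1 mg/kg on three spaced days, a schedule unlikely to cause enough interleukin-2 toxicity to trigger humane endpoints.

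Seven mice per arm can reveal a large benefit over PBS, but cannot resolve a modest difference between active treatments. A non-significant comparison between them will therefore not be described as equivalence, and median survival, numbers of long-term survivors and hazard ratios with confidence intervals will be reported where estimable.

The straightforward expectation holds. Each treatment should outperform PBS, and the immunocytokine and rituximab curves should be similar, with no significant difference at these doses.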